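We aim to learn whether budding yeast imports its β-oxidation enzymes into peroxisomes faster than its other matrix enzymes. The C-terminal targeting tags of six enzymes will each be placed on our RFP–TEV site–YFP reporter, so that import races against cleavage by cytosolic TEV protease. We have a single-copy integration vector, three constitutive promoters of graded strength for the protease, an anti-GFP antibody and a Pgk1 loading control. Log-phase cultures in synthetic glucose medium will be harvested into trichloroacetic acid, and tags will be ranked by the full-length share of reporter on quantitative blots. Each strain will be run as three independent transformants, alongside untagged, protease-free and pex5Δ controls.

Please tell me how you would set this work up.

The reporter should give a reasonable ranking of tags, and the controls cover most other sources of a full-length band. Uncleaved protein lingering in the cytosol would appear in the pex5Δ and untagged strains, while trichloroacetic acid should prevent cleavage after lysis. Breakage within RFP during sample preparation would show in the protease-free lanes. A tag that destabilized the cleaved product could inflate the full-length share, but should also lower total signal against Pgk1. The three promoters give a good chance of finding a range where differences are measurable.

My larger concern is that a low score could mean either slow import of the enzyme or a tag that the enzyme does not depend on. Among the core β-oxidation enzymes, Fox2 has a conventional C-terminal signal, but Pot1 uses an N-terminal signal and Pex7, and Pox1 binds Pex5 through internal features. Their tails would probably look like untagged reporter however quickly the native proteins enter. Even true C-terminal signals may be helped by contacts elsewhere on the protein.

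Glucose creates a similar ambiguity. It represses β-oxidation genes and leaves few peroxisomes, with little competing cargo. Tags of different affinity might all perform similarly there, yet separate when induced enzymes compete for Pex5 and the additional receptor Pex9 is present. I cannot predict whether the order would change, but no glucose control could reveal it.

In either medium, the controls mainly explain why a band might stay full length. We should also ask the reverse: could reporter be imported promptly and still end up cut? Peroxisomes take in folded proteins together with bound partners, and a protease must bind its substrate. Some TEV might therefore be carried inside and continue cleaving. I cannot say how much, but it would make fast tags look slow and could flatten the ranking, however well the harvest is quenched.

The reporter offers a measurement that avoids this risk. Cleavage before import strands RFP in the cytosol, while cleavage afterward leaves it in the organelle. I would image live cells, find peroxisomes by YFP, and rank tags by the ratio of peroxisomal to cytosolic RFP, using the same protease promoter throughout and keeping the existing controls. Choose three enzymes per class that depend on a C-terminal signal, and compare them separately in glucose and oleate. The ratios give a rank, while absolute imported fractions would need weighting by compartment volume.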